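Does weak labelling mean that little protein is there? Cell biologists measure surface proteins by attaching biotin to their outward-facing lysines. Mouse TMC1 labels faintly even when delivered properly, probably because its lysines hug the membrane or are held by opposite charges. Any method that works by attachment depends on the attachment point being free.

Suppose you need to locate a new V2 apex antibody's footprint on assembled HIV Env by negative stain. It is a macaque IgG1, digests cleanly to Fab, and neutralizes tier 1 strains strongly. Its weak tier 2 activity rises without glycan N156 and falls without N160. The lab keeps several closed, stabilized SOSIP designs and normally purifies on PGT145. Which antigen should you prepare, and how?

This job also depends on a single attachment point in crowded surroundings, where obstruction can pass for absence. Read Fab for biotin, V2 for the lysines, and neighbouring protomers for the membrane. A closed trimer may stay empty while detached protomers bind, falsely suggesting that the Fab destroys trimers.

Such a Fab probably needs occluded-open Env, which is loosened but still trimeric. The gain on losing N156 is the reason to try removing that glycan, an approach supported by only a few antibodies.

1. Make N156Q, keeping N160 and all other stabilization.
2. Measure PGT145 binding, which some N156 mutants largely lose. If it is weak and the Env binds 2G12, consider 2G12 affinity. Follow either with size exclusion.
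3. Confirm intact trimers by EM without Fab, since non-native particles may increase.
4. Incubate 10 µg of trimer with 36 µg of Fab in 100 µL overnight at 22°C. Set up the parent too.
5. Dilute, fix for five minutes in 0.08% glutaraldehyde, quench with Tris, concentrate and stain.
6. Compare the map with closed and occluded-open models.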